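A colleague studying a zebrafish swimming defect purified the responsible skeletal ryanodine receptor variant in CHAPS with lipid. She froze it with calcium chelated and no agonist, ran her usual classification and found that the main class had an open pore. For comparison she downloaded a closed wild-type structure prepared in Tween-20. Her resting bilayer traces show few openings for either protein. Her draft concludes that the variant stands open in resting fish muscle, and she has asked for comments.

Remove the claim about resting muscle, and prepare wild type with the variant's exact detergent, buffer, grid support and processing. The present comparison changes both genotype and preparation. CHAPS with lipid can favor opening enough to tip a sensitized receptor that would stay shut in a membrane, which would reconcile the map with the quiet traces.

Next, record both proteins under mild stimulation, such as 2 mM ATP at 40 nM free calcium. Two channels that barely open at rest cannot usefully be ranked there. Score the cryo-EM classes by their inner helices and gate radius, and see whether open fraction follows the same order as stimulated activity. The values need not agree.

If the variant leads in both, the draft can say that it opens more readily. Even a fully closed matched control would not make the particle fraction a physiological open probability, since wild type may simply withstand the bias.

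Detergent is the probable cause rather than a proven one, and the evidence is narrow. Her own controls must establish the direction of any bias in zebrafish.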